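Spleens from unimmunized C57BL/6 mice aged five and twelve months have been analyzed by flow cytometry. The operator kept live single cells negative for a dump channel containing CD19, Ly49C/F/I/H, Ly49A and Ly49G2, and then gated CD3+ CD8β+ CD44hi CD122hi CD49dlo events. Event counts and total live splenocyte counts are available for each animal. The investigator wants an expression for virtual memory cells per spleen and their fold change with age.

Suppose a spleen contains N live cells, including V virtual memory cells and R Ly49+ regulatory CD8 cells. Both types are CD44hi CD122hi CD49dlo, so a gate using only those CD8 markers captures a share of live cells equal to

p = (V + R)/N.

Writing f = R/(V + R) gives

V = Np(1 − f).

When regulatory cells can enter the gate, f must be measured per mouse, because their middle-age peak prevents it from canceling between groups.

Here, however, the dump channel contains the Ly49 antibodies. Those cells were removed upstream, so f is effectively zero and

V = Np.

The ordinary calculation is correct. Divide final gated events by all live singlet events, counted before the dump exclusion, and multiply by the splenocyte count. The fold change is mean V at twelve months divided by mean V at five months. Any further correction would subtract the regulatory cells twice.

Laboratories report mixed findings on these populations, so check the age trend against the individual mouse values instead of presuming a rise.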